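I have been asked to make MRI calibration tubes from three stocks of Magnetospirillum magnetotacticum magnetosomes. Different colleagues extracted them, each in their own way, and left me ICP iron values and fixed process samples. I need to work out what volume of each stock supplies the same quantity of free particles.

I should measure each stock's unlysed fraction, u, first, by counting DNA-stained cells from before and after extraction. Whole cells can outlast magnetic washes and 60% sucrose, with perhaps only 25–45% of their iron in magnetite (f).

My iron values could be high by a factor of 1 + ku/[f(1 − u)], taking relative cell recovery, k, between 0 and 1. At 90% lysis and equal recovery, that means roughly 25–45%, so the worst-lysed stock could look strongest. Since this is only a model, I will check by electron microscopy, then disrupt, repurify and reassay any stock containing cells.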